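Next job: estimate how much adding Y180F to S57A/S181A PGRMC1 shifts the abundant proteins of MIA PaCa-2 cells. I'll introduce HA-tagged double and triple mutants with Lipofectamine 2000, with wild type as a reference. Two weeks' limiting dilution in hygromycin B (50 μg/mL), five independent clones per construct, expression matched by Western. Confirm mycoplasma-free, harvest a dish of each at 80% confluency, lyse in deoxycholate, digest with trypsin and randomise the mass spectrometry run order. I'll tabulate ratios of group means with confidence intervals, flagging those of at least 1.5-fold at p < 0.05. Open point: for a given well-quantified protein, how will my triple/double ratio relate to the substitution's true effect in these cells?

The obvious reading is that the triple/double ratio estimates the effect of adding Y180F to the S57A/S181A background, with sampling error on either side. The two groups share the tag, transfection, selection, expression level and harvest conditions, and randomised run order keeps instrument drift from tracking the construct.

Clonal variation could undo this, since each clone carries its own integration sites and inherited protein profile. With one clone per construct, those would be inseparable from the mutation. Here each construct has five independent clones, and a single codon change gives no reason for the plasmid to integrate differently or enter a different kind of cell. Clone quirks should therefore add scatter without a preferred direction, and that scatter enters the confidence interval because the clone is the unit of replication.

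As a rough guide, a 20% standard deviation between clones gives a standard error of about 13% on the ratio, and a 95% interval of about 1.3-fold either way. A true twofold effect would then usually read between about 1.5 and 2.6, and an unaffected protein would sit near 1. A true 1.5-fold effect would be flagged only about half the time, since it lies on the cutoff. More variable proteins will have wider intervals.

The straightforward reading stands. For a given well-quantified protein, my ratio is an approximately unbiased estimate of the substitution's effect in these cells, and its 95% interval, calculated on the log scale, should cover the true value about 95% of the time.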